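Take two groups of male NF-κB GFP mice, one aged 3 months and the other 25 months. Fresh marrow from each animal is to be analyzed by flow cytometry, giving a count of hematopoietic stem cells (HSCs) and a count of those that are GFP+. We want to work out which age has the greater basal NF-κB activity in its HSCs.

Let N be the number of gated HSCs and n the number whose fluorescence exceeds a threshold T. The reported value is P = 100n/N.

Now write a cell's fluorescence, in simplified form, as e × a, where a is pathway activity and e is how effectively the cell expresses the reporter. It contributes to n only if e × a > T and it still carries HSC markers. Activity can therefore increase below T without increasing P. Moreover, P could drop if e declined or if strongly activated cells differentiated out of the gate. Thus P need not follow mean activity.

These routes are possibilities, but the disagreement itself occurs: in one NF-κB GFP line, P falls with age while separately assayed endogenous readouts rise. Inducibility in stem and progenitor (LSK) cultures and HSC replating usefully characterize the reporter, yet neither isolates e in HSCs or departure from the gate in vivo.

It follows that we need measurements independent of e and T. Assay fresh HSCs for Il6 mRNA and surface IL-6R and TLR4, assay LSK cells for phospho-p65, and rank the ages by their combined evidence.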